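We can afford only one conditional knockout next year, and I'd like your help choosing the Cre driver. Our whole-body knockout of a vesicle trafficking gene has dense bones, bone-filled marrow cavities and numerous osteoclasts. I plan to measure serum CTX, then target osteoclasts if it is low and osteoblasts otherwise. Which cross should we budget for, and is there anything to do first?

Test the osteoclasts on bone slices before choosing a driver. Your rule could send you after the wrong cell: with global loss of the trafficking gene Snx10, CTX can be some 2.5 times normal while cultured osteoclasts resorb next to no mineral. Whether your line shares that behaviour is unknown, so check it.

Measure CTX in roughly six knockouts and six wild-type littermates. Because the mutant cavities are filled, obtain precursors from spleen in both groups. Differentiate the same number from each mouse on the slices, then divide pit volume by osteoclast count. Redo the assay if wild-type cells leave hardly any pits. Normalising CTX to TRAcP 5b is no safe shortcut, since a trafficking fault might reduce that enzyme's secretion too.

If the pits are normal, examine bone histology alongside CTX before committing to osteoblasts, because resorption might still fail in the animal. If knockout osteoclasts form but resorb weakly, spend the money on the osteoclast driver, even when CTX is raised.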